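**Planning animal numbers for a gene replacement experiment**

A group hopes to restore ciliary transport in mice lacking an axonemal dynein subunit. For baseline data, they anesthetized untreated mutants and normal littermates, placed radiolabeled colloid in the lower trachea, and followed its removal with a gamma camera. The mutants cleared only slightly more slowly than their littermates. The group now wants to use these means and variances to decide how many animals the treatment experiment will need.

The baseline must be measured again before it can support this calculation. Even quiet expiration under anesthesia drives mucus toward the mouth, so mice with immotile cilia can clear at roughly four-fifths of the normal rate. A perfect therapy would then appear to do little. Nor can the mutant rate be subtracted as background, because airflow dominates when cilia fail and adds little when they work.

Measure both genotypes immediately after euthanasia, when airflow has stopped but cilia still beat.

1. Give a ketamine/xylazine overdose before any tracer, leaving the airways intact. Confirm death and proceed at once, with the same delay for every mouse.
2. Maintain the body horizontal at 37°C, and place subcutaneous radioactive alignment markers.
3. Slowly deposit about 150 nL of technetium-99m sulfur colloid (about 10 µCi) near the tracheal bifurcation.
4. Begin imaging within about 30 seconds. Record for 15 minutes with the stomach out of view.
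5. Calculate percent cleared as 100 × (1 − remaining counts/initial counts). Fit the initial slope, usually over five minutes, confirming the window from control curves.
6. Express retained ciliary transport as 100 × mutant slope/control slope.

Laboratories have had mixed results, so verify the behavior in a pilot. Controls should stay near their live rate, and mice known to have immotile cilia should clear almost nothing. Slow controls suggest cooling, delay or cannula damage.

Use that pilot's standard deviation, s, to size the experiment. For 80% power at a two-sided 5% level, each group needs roughly 16 × (s/d)² mice, where d is the smallest slope difference worth detecting. Complete immotility should now leave nearly the whole control rate available for rescue, compared with about a fifth during breathing. Choose d conservatively, since clearance is not known to scale in proportion to partial ciliary function.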